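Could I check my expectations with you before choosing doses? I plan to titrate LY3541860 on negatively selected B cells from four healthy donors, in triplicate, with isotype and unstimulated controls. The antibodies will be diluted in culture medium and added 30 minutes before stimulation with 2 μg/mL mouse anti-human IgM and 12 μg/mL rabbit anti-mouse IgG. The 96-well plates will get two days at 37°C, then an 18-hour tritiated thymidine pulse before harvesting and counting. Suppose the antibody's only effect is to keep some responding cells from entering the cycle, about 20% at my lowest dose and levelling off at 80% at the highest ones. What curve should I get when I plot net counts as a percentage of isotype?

Thymidine incorporation works best as a measure of proliferation when the dividing cells are the ones of interest, background is low, and neither label nor medium runs short. Purified resting B cells suit it well. They incorporate little without stimulation, and your pulse at 48 to 66 hours catches their first rounds of DNA synthesis. Crowding or label exhaustion could flatten the isotype signal and understate inhibition, but that would take much more growth than anti-IgM alone usually produces by then. If the remaining responders cycle normally, counts should scale with their number.

The other thing I considered is the rabbit anti-mouse IgG. Some preparations cross-react with human IgG, so high antibody doses could divert the crosslinker and weaken stimulation. That would require appreciable cross-reactivity and antibody concentrations approaching its 12 μg/mL. A dose-matched isotype would share that competition, and any extra effect from crosslinking bound LY3541860 is outside your supposition. A reagent adsorbed against human IgG is a sensible choice, but this doesn't alter the prediction.

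You should get a descending curve, from about 80% of isotype at your lowest dose to a plateau near 20% at the highest, after subtracting unstimulated counts from both. On a logarithmic dose axis it will probably look like a sigmoid missing its upper shoulder. Half-maximal effect falls at about 60% of isotype, so add a few lower doses to define the top if you want to fit potency.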